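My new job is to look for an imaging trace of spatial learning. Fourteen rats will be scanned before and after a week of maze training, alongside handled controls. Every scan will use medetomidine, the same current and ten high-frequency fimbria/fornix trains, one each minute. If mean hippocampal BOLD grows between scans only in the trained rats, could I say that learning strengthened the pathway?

The design leans on each subject being its own control. Pairing cancels permanent differences, but it can't cancel a state that is entered afresh at every visit. A subject that switches states will appear to have changed in the interval.

These trains produce a drawn-out first hippocampal response in about half of sessions, probably through afterdischarges, and late hippocampal responses in those sessions are larger. A rat can be brief one week and prolonged the next. If several trained rats happened to switch that way, I would credit learning with the increase. Switches the other way could conceal a real one.

So the means alone wouldn't support the claim. I need to classify every scan separately before averaging, blind to group and visit, by how quickly the first hippocampal response returns to its initial baseline. I'll avoid filters that flatten long elevations, and put the cutoff between the recovery-time clusters. Then I'll average trains five to ten, each against its preceding 12 seconds, and compare trained and control changes within a class, among rats labelled alike at both visits. That may leave few animals, and training might itself affect switching, so I'll present the switch counts and the full paired comparison beside it.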